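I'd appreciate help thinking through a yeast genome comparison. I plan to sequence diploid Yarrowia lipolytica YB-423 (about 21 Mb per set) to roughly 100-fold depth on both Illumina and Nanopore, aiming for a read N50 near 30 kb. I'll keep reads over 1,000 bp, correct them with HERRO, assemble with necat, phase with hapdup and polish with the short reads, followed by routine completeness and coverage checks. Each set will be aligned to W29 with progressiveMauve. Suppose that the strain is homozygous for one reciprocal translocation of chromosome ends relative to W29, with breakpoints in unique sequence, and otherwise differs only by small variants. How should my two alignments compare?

Hapdup builds both haplotypes from the same starting assembly, so a false join made by necat could appear in both and resemble a homozygous translocation. Agreement between the two sets is therefore not independent confirmation.

Such a join, though, usually needs a repeat that the reads cannot span or a region of thin coverage. Your breakpoints lie in unique sequence, and 100-fold depth with an N50 near 30 kb should put dozens of reads across each junction, roughly half from each haplotype, with long anchors on either side. Those reads also comfortably span Yarrowia's transposons, which are only several kilobases long. Mimicking a reciprocal exchange would take two complementary errors against all that evidence. Long rDNA arrays may leave some chromosome ends incomplete, but misassembly is very unlikely to alter the overall picture.

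Your two alignments should look essentially the same. In each, four of the six chromosomes should be collinear with W29. The other two should each match one W29 chromosome up to the breakpoint and then continue into the end of the other, with the same breakpoints in both haplotypes. In progressiveMauve, you will see the same pair of terminal collinear blocks swapped in both comparisons, once contigs are ordered and oriented consistently. The haplotypes will differ only in heterozygous SNPs and small indels within the blocks, which will leave the block arrangement unchanged.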